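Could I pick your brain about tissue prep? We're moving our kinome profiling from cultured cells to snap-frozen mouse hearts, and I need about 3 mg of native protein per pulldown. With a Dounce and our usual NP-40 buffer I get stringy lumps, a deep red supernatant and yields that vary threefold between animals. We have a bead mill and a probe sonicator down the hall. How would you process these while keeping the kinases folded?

I'd pulverise the hearts frozen, then use the bead mill briefly. Incomplete disruption probably explains both the lumps and the variable yields.

1. For future harvests, perfuse or rinse with cold PBS before freezing. The red is haemoglobin and myoglobin, so some will remain.
2. Crush each heart under liquid nitrogen and weigh the powder cold. Start with 80 to 100 mg, which should comfortably give 3 mg.
3. Add 10 volumes of cold buffer containing 50 mM HEPES pH 7.5, 150 mM NaCl, 0.5% NP-40, 1 mM each of EDTA and EGTA, and protease and phosphatase inhibitors.
4. Mill with 2.8 mm ceramic beads for two or three 20 second bursts at about 5 m/s, icing for two minutes between them.
5. Rotate for 20 to 30 minutes at 4 °C. Sonicate only if still viscous, using a few short, low-power pulses on ice, since heat and foam unfold kinases.
6. Spin at 20,000 g for 20 minutes and again after transferring, avoiding the fat. A sizeable myofibril pellet is normal.
7. Assay by BCA, match concentrations at 3 to 4 mg/mL and use fresh.

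If the mill warms the samples, Dounce the powder instead. Try a spare heart first, and preclear with blank beads if myosin dominates the pulldown.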